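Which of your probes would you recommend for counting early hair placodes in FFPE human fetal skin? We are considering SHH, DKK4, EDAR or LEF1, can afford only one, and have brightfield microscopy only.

I'd choose SHH, as a human C1 probe with a chromogenic assay such as RNAscope 2.5 HD Red. It gives discrete epithelial clusters against essentially negative epidermis, which makes counting easy, and red stands out from melanin and a light haematoxylin counterstain.

SHH can miss the very earliest placodes, so choose EDAR instead if you need to catch them before they thicken, accepting that you'll be judging enrichment over weaker basal expression. LEF1 is too widespread in epidermis and dermis for easy counting. Skip DKK4, which marks mouse placodes strongly but is essentially undetectable in sections of uncultured human fetal skin.

Cut 5 µm sections and begin with a block that has visible hair germs on H&E as your positive control. Borrow PPIB and dapB control probes if you can, because degraded RNA can make a block look free of placodes.

Decide on a scoring rule beforehand, such as three adjacent positive basal cells without downgrowth, since older germs and pegs also express SHH. Report counts per millimetre of epidermis, matched for age and body site, and space the sections about 100 µm apart to avoid counting a placode twice.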